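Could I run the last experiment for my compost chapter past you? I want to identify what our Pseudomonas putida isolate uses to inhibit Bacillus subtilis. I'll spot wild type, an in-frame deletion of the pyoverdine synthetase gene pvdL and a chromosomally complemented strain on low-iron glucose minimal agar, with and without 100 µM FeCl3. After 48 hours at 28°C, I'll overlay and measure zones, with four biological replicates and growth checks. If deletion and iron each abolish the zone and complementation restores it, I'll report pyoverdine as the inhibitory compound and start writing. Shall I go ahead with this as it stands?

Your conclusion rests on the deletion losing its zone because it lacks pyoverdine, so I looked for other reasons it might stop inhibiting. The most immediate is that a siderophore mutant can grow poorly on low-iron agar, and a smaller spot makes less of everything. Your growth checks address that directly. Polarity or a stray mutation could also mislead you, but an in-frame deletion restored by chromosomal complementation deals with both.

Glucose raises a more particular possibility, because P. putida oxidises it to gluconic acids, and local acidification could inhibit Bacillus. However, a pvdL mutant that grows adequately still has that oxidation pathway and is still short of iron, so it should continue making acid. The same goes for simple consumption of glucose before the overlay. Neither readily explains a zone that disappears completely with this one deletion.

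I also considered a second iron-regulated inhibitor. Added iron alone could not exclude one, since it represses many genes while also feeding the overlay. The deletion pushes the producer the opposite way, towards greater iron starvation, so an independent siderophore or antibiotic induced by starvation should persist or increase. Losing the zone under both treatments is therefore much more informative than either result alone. But what if the second inhibitor depends on the pyoverdine pathway, through signalling or shared machinery? Deletion would remove it, iron would repress it and complementation would restore it, all with normal growth. None of your plates separates that from inhibition by pyoverdine itself, so you risk naming the wrong molecule.

Run the plates, but add a direct test before naming the compound. Purify pyoverdine, check its purity by HPLC, and apply it to Bacillus on the same agar at the levels your isolate produces, beside an iron-saturated portion. If it gives a comparable zone that iron loading removes, you can name it. If it inhibits weakly or not at all, write that inhibition requires pvdL and low iron, with the compound unidentified.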